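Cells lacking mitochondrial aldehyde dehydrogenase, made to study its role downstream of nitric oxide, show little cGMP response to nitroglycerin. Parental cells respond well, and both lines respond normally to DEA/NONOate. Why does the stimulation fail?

Most likely it fails because ALDH2 is the enzyme that bioactivates nitroglycerin, which puts your knockout upstream of nitric oxide in this experiment. At low concentrations, nitroglycerin depends largely on ALDH2 to generate the NO or related species that stimulates soluble guanylate cyclase. DEA/NONOate releases NO spontaneously, so the normal response shows that the cyclase and cGMP production are intact.

For the next experiment:

1. Use a direct donor to study events downstream of NO. DEA/NONOate at about 0.1 to 10 µM gives a brief pulse, with a half-life of roughly two minutes at 37°C, while DETA/NONOate suits exposures lasting hours. Prepare stocks in cold 10 mM NaOH and include decomposed donor as a control.

2. To confirm the explanation, re-express ALDH2 alongside a catalytically inactive version. Only the active enzyme should restore the response. A quicker check is to inhibit ALDH2 in parental cells with daidzin, which should blunt nitroglycerin while sparing DEA/NONOate.

3. If you need to characterise the defect, run nitroglycerin from 10 nM to 100 µM with IBMX present. Expect a rightward shift, because other activation routes contribute at high concentrations.

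Recheck any other knockout phenotype you obtained with nitroglycerin using a direct donor, since those cells probably just received less NO.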